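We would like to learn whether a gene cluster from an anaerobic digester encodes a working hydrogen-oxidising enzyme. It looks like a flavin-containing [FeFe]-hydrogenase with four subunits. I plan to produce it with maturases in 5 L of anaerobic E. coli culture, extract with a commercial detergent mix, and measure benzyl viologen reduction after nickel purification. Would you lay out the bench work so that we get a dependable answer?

A benzyl viologen rate comes only from those enzyme molecules that were both matured in the cell and still working after extraction. A column recovers tagged protein whether it works or not. Caldanaerobacter HydABCD, for instance, purifies after B-PER lysis but has only a few percent, at most, of the activity it has after protected sonication. The loss may stem from the detergent or from an hour at room temperature without DTT and FMN. Find out how your complex responds before interpreting a low rate.

1. Saturate all buffers with nitrogen. Divide one pellet equally, and flush pellets, suspensions and extracts with argon, treating both halves alike.
2. Resuspend one half in 25 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN. Use 50 mL for a whole 5 L harvest. Keep every ingredient, since the benefit for HydABCD comes with the procedure as a whole.
3. Add lysozyme and DNase I. Sonicate at 20% amplitude, alternating 5 seconds on and 5 seconds off, to deliver 20 minutes of pulses in 40 minutes.
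4. Lyse the other half by your intended detergent procedure.
5. Clear both extracts and measure their protein concentrations.
6. Measure benzyl viologen reduction with hydrogen, subtract the rate in nitrogen-saturated buffer, and divide by the milligrams of protein added. This comparison matters most.
7. Check that your nickel resin tolerates dithionite, then compare buffers with and without a fresh addition. Some single-subunit hydrogenases are described as fading faster without it, although HydABCD can be prepared active with none.

If the detergent extract is clearly less active in step 6, purify your digester enzyme by the complete sonication procedure. If it holds up, stay with detergent and confirm activity in the eluate.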